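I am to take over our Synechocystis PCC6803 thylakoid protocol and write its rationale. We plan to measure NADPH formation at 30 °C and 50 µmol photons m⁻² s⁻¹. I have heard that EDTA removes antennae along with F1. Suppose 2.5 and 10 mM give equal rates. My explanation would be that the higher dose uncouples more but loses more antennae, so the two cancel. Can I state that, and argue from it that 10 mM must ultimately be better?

I can't state either claim as fact. Cancellation is plausible, but I would get the same flat curve if 2.5 mM already uncoupled the membranes enough. Which dose does better once antennae are restored is likewise unsettled.

What can I write firmly? Under our conditions, EDTA by itself lifts NADPH output by around a third. After 10 mM, phycobilisomes are barely detectable and their shortage restricts the rate. Returning them about doubles it, nearly matching unstripped, reconstituted membranes with 5 µM FCCP. Proton escape through Fo goes in as the likely reason stripping helps.

The protocol doesn't depend on my explanation. After stripping and washing, I need phycobilisomes at 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in each milliliter, 20 dark minutes at room temperature, and a spin. Controls get antennae too.

If we ever need gentler handling, I would process 0, 2.5 and 10 mM samples identically, reconstitute them, and use FCCP to expose leftover coupling. For now, I'll call cancellation a possibility and specify 10 mM followed by add-back.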